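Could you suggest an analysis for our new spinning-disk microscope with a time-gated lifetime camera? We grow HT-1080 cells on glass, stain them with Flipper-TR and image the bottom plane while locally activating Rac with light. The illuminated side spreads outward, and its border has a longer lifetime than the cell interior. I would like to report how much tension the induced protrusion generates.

Measure the decay behind the border, because border minus interior overstates protrusive tension. Glass-adhered membrane reads about 0.25 ns shorter than free membrane. Your spinning disk also captures free membrane curving upward at the outline, so even still or retracting edges show a high 1–2 µm rim, independent of actin.

Plot lifetime against distance inward to at least 10 µm. Repeat with identical illumination in shape-matched, actin-arrested cells (8 µM jasplakinolide, 5 µM latrunculin B, 20 µM Y-27632), and subtract their profile. A remaining, roughly linear decline beyond the rim indicates protrusion-driven tension.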